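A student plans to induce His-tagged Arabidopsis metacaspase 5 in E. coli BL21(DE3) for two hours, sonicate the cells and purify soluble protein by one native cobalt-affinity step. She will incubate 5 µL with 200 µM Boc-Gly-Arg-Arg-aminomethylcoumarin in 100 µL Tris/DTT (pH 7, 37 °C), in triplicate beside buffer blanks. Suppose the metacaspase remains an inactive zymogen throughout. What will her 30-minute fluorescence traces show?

Let's follow anything that could release aminomethylcoumarin, starting in the cell. After sonication, some metacaspase is lost to the pellet, and the soluble part binds cobalt and reaches the well. We are told it stays inactive, which fits a calcium-dependent enzyme in a buffer with no added calcium, so it contributes nothing however much we recover.

The lysate also contains host proteases. The one to consider is oligopeptidase B, which cleaves efficiently after paired arginines and tolerates DTT. A buffer blank cannot account for it, so we need to ask how much survives purification. It is a scarce, untagged protein, and cobalt is fairly selective, so nearly all should leave in the flow-through and washes. As a rough estimate, a small culture might contain 10 pmol. If 0.01 to 0.1% carries over and we assay a hundredth of the eluate, we have 0.01 to 0.1 fmol per well. At roughly 50 turnovers per second, that releases about 1 to 10 pmol in 30 minutes, from 20,000 pmol of substrate. A sensitive reader might show this as a shallow drift, but consuming even 1% of the substrate would take tens to hundreds of times more carryover, as could happen with poorly washed resin.

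Next we follow the substrate itself. Its amide bond hydrolyses very slowly at pH 7, and the blanks share that reaction, along with the fluorescence of intact substrate and any free dye. The eluate may shift the starting level slightly, but an offset does not produce a sustained slope.

We therefore expect essentially flat traces, close to the buffer blanks, with at most a slight upward drift. If she does see a clear rise, she should run an identically purified empty-vector or catalytic-cysteine mutant preparation before attributing it to the metacaspase.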